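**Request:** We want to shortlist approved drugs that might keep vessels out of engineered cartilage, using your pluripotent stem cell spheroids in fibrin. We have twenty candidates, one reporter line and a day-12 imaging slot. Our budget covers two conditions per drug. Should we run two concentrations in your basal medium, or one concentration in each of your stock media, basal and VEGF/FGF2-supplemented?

**Reply:** Your first design varies the dose while holding the surroundings at their simplest. When a process becomes limiting only under some additional stimulus, blocking it harder without that stimulus may reveal little. Plant biologists meet this with mild auxin mutants, whose roots can look nearly normal on level plates but go badly astray on vertical plates shifted from darkness to light. The reason there is unknown.

For you, the additional stimulus is the supplement, and a basal-only screen could reject just the drug you want. Our untreated networks don't need it, probably because they supply their own factors. It changes where they start, outward sprouts instead of assembly within spheroids, more than how much forms. Even so, DAPT prevents vessels in supplemented medium while leaving normal area in basal. BMP inhibition leans the opposite way.

Please take the second design. We will dose from day 2 to day 12, with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, refreshing every three days. Both media will share a plate, each with vehicle wells, and we will pilot 20 µM DAPT as a control. Shortlist drugs that work in either.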